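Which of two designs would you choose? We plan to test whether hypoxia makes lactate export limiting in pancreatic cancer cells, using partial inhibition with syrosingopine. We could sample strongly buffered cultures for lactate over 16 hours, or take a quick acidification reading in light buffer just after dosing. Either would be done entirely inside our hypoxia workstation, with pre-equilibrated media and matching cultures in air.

Reoxygenation is the familiar hazard, but your hypoxic cells never leave the workstation.

The designs differ in whether they let the system settle. Constrict the outlet of anything steadily supplied, and discharge falls until enough has backed up to force it through again.

The quick assay could catch your cells while lactate is still backing up, and suggest a bottleneck that later disappears. Light buffering also lets the medium acidify, which can itself restrain glycolysis.

Take the time course, and compare slopes after any lag. Internal lactate can rise enough to offset partial inhibition, but published outcomes vary, so establish this at each oxygen level. Hypoxia can increase MCT4 expression, so equal doses needn't leave equal permeability. Measure it in both conditions, using a pH dye and rapid removal of 30 mM lactate, and follow intracellular pH during treatment, since even a 0.1-unit drop can pass for an export limit. Your hypothesis is supported if, at steady intracellular pH, sustained flux falls with permeability in hypoxia but holds in air.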